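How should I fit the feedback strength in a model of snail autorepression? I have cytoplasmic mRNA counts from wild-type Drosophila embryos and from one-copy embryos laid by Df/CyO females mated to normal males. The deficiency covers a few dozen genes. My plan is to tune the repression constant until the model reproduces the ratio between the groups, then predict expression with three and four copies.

Secure that ratio before fitting it. Df/CyO mothers can produce eggs that elevate zygotic expression, and your model would absorb this as stronger feedback, overstating the buffering of extra copies. Counting more embryos cannot correct that.

Collect from both cross directions in parallel, mating the Df/CyO males to females of the same genotype as your controls' mothers. Compute each direction's mean one-copy count over the mean two-copy count, and bootstrap embryos for both ratios and their difference. Fit the repression constant to the paternal-deficiency ratio, and report any gap separately as a parental effect.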